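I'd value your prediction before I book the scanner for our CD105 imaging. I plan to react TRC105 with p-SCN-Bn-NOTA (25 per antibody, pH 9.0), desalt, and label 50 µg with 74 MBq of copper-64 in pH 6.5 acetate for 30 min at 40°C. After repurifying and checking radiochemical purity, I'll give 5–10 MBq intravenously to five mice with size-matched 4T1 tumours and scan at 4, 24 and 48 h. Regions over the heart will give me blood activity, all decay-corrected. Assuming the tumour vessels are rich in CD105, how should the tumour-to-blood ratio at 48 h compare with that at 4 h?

I start with how an intact antibody behaves. At 4 h, much of it is still circulating, so the heart will be bright even though endothelial CD105 is readily accessible. Over the next two days, blood activity should fall through distribution and clearance, while the tumour retains bound and internalised label and accumulates more through leaky vessels.

Could the conjugation spoil binding? The isothiocyanate reacts with lysines, and one might lie near a binding site. But 25 per antibody is the reaction ratio, and typically only a few chelators attach, spread among dozens of lysines. Most of the antibody would have to lose activity to remove targeting, which I think unlikely under these conditions. Even then, passive retention and falling blood activity would tend to raise the ratio.

I also wonder whether enough signal remains. With a 12.7 h half-life, about 7% of the copper-64 is left at 48 h, or roughly 0.4–0.7 MBq before excretion. That is workable on a small-animal scanner with a longer acquisition. NOTA holds copper well, so I don't expect label loss to reverse the trend.

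I therefore expect the tumour-to-blood ratio to be clearly higher at 48 h than at 4 h. As a rough estimate, it should rise from around 0.3–0.5 to around 1 or somewhat above, a two- to fourfold increase, with 24 h in between. I would book all three scans and allow extra time for the last.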